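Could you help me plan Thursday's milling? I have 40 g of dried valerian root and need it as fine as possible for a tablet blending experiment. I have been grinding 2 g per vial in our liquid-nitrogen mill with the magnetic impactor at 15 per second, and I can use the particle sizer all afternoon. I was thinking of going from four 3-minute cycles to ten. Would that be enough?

Compare rates first, by running fresh 2 g portions at 8, 10, 12 and 15 per second with your present four cycles. Size all four powders and keep the rate with the lowest surface-weighted mean diameter. Slowing down can roughly halve particle size in this type of mill, whereas ten cycles at an overly fast setting may leave you where four did. Once you have the rate, adjust the time until the gains level off. I would expect something near 10 to win, but support for that number is slim, so repeat the winner and its neighbors.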